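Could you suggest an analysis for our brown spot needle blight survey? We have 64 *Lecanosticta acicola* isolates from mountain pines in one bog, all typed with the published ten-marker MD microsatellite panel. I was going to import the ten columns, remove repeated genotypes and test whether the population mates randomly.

Drop two columns first. In the reference assembly, MD11 lies inside MD1 and MD6 overlaps MD10, so you have at most eight independent loci. Overlapping markers travel together even under random mating, pushing the association index r̄d toward apparent clonality, and removing repeated genotypes does not fix this.

Keep the more reliably scored marker from each pair, plus the other six. Redefine genotypes from those eight, then clone-correct and run poppr's `ia` with 999 permutations. Repeat using the other member of each pair, which should give the same conclusion.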